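A pharmacologist would naturally assume that disabling half of a drug reveals what that half does. Take a compound that destroys a protein by recruiting two enzymes. A stereoisomer that recruits only one can work just as well, probably because more accumulates in cells and acts through the remaining enzyme. The lost half looks idle.

What I want you to keep is that a final readout can stay put when you remove a real contributor.

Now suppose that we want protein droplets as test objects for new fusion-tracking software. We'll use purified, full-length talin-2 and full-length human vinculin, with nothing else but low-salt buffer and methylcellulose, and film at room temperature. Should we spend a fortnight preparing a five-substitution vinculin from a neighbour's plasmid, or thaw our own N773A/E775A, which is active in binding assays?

The frozen stock relies on one change being enough, and it won't be if a second mechanism does the same job. We happen to know that two contacts hold vinculin's head to its tail. The double mutation corresponds to the drug's disabled half, and the other contact to the enzyme still at work. Vinculin stays too closed to link talin, so you would film empty fields and perhaps decide that opening it achieves nothing.

The pharmacologist has an exposure problem to untangle as well. We simply need to remove the second restraint. So spend the fortnight, checking that the plasmid combines N773A/E775A with K944Q, R945Q and K1061Q, which disrupts both contacts. Don't economise with the talin-binding D1 fragment, because it gives no droplets. Premix the proteins, dilute into 50 mM KCl with 0.25% methylcellulose, and try 1 to 6 µM of each.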